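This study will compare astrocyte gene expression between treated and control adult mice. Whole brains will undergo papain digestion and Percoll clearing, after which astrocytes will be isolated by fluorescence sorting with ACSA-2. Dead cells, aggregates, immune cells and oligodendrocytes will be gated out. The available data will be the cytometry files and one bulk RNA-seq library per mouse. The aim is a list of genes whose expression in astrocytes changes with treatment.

Sorts of this kind contain more neuronal and endothelial RNA when ACSA-2-intermediate events are collected with the high cells, even among live singlets negative for CD45, CD11b and O1. Poor neuronal survival is no safeguard, since all collected RNA contributes to the library. The collection gate will therefore be restricted to ACSA-2-high cells, under the same criteria in both arms.

Because evidence on the size of the effect is limited, a qPCR pilot will compare high-only, high-plus-intermediate and unsorted material, with yields recorded. We will confirm that the two gated populations differ in forward and side scatter. If neither sort depletes the unwanted markers well, the preparation and gates will be reviewed.

For each library, we will tabulate log2 transcripts per million for astrocyte genes (Aldh1l1, Slc1a2, Aqp4), neuronal genes (Tubb3, Dcx, Reln) and endothelial genes (Pecam1, Tie1). We expect the first set to be strong and the others very low but detectable. Snap25 and Syt1 will provide broader neuronal coverage, although their expected levels aren't established. Differential testing will proceed once both unwanted signals are confirmed to be low.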